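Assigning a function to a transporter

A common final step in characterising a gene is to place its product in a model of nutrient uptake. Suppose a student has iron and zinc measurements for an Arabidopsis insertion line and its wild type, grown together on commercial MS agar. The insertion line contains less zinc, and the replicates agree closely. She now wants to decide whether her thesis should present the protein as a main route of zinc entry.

A model drawn now could mistake a conditional requirement for a general one. Commercial MS can contain citrate, a chelator missing from the standard formula, and one product supplies 50 µM. Citrate can lower seedling iron and produce zinc differences between genotypes. Shared plates do not cancel this, and elemental analysis of the medium cannot reveal it. The essential remedy is to build the medium yourself and vary citrate separately.

1. Combine, in mg per litre, ammonium nitrate 1650, potassium nitrate 1900, magnesium sulfate heptahydrate 370, monopotassium phosphate 170 and separately dissolved calcium chloride dihydrate 440.

2. From 1000× stocks, supply final amounts in mg per litre of boric acid 6.2, manganese sulfate monohydrate 16.9, zinc sulfate heptahydrate 8.6, potassium iodide 0.83, sodium molybdate dihydrate 0.25, copper sulfate pentahydrate 0.025 and cobalt chloride hexahydrate 0.025. From a 100× stock kept dark, supply ferrous sulfate heptahydrate 27.8 with disodium EDTA dihydrate 37.3.

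3. Check other additives for citrate. Split the batch and add 0, 0.5 or 1 mL of 100 mM citrate per litre, giving 0, 50 and 100 µM. Bring each to pH 5.7 with KOH, add agar and autoclave.

4. Sow both genotypes on all three media and on the original product, requesting its full composition.

5. Collect at least three pools of about 200 seedlings per combination on day 10. Match ages exactly and harvest again later if possible, because differences can emerge with age even without citrate.

6. Calculate mutant-to-wild-type ratios for each metal and test the genotype-by-citrate interaction. Check whether matching the product's citrate concentration reproduces its result.

7. State the medium's source and citrate level, labelling citrate-dependent defects as conditional. Citrate-free plates alone could conceal them.

The evidence is narrow, covering iron and zinc in one mutant. The model should leave open where citrate acts and whether soil-grown plants behave similarly.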